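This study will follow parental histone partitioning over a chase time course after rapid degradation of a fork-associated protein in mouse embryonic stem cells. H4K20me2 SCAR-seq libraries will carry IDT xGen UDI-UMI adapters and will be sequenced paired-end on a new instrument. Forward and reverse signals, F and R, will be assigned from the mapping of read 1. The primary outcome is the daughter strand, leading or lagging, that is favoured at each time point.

Orientation will be fixed before any time point is interpreted. In single-end SCAR-seq with KAPA Hyper Prep, libraries with these adapters appear to report the nascent strand's complement, reversing the partition score. Consistency across the time course would not reveal this. Whether it carries over to paired-end sequencing is not established, so we will check our own workflow.

H4K20me2 from MCM2-2A mouse embryonic stem cells will share the study's kit, adapters, instrument and read-counting rules. We will plot its uncorrected (F − R)/(F + R). Its strong leading-strand bias should give negative values left of initiation zones and positive values to the right, in which case the formula stands. If it is mirrored, we will first try multiplying by −1 at a single pipeline step and confirm that the exported control reads as leading.

Why might a reversal arise? The adapters could be responsible, but so could read choice, strand recovery or software labelling. The decision requires only the control's direction. We will lock the formula that recovers it and use that formula for every time point.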